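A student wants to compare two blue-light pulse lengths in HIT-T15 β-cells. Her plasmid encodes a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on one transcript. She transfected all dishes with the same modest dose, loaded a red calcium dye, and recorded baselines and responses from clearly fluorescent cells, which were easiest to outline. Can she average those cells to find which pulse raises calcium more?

Each trace arises when illuminated STIM1 fragments open Orai and incoming calcium binds the dye. Fluorescence scales with dye loading, which cancels on dividing the change by the baseline, F0.

When an actuator relies solely on endogenous Orai, bright β-cells can respond less than dim ones, even though it works almost uniformly in HEK293T. Her transcript, however, supplies the matching channel, making responses largely independent of expression. Her selection is therefore reasonable. She should calculate (F − F0)/F0 at one fixed time, average within dishes, and compare pulse lengths across independent transfections.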